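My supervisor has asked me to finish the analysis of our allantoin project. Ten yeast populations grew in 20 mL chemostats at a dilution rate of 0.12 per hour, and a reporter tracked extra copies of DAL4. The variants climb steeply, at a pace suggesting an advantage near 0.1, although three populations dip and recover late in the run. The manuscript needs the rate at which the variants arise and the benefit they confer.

The choice of model matters most. With selection this strong, Wright–Fisher would give me the right benefit but a rate three- to fivefold high, with a credible region that misses the truth. Matching population size wouldn't save it, and the fit would look fine because the rate compensates for mistimed dynamics. So I'll model the vessels.

First, I'll define ancestor, DAL4 variant and other beneficial mutants, with densities xᵢ:

gᵢ = rᵢS/(S + k)

dxᵢ/dt = xᵢ(gᵢ − D)

dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

Here rᵢ is maximum growth rate, S and S₀ are vessel and feed allantoin concentrations, k is the half-saturation constant, D is dilution rate and Y is yield. A generation lasts ln(2)/D, about 5.8 hours, and s = ln(2) × (r_variant/r_ancestor − 1).

Second, I'll advance from inoculation in short steps with Poisson counts of divisions, washouts and mutations, placing generation zero where we did experimentally.

Third, I'll train a spline-flow neural posterior estimator on 100,000 simulations from wide log-uniform priors, then retrain on fresh sets to see whether the answers hold.

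Fourth, I'll fit each population alone. If the late dips spoil the early fit, I'll keep only the initial sweep. I'll also vary the competing mutants' rate and effect.

Fifth, I'll generate chemostat trajectories with known parameters near my estimates and fit both models, recording estimated over true rate and how often intervals cover the truth. Testing Wright–Fisher on its own output would hide the problem.

Finally, I'll report the chemostat rate, or the Wright–Fisher rate divided by my measured ratio. Failing both, I can divide the estimate by four and its lower and upper limits by five and three, labelled approximate because those factors have a narrow basis. I'll state that competitions can validate only s, and that even the chemostat rate lacks confirmation by direct measurement.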